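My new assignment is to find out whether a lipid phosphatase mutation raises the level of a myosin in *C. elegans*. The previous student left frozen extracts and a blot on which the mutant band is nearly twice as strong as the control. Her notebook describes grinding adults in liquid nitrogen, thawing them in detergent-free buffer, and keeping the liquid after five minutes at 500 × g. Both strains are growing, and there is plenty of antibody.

Most people would start by rerunning her extracts with a tubulin control, and I was tempted. But every one of those tubes has already lost its pellet. Without detergent, a slow spin can take down plenty of myosin with membranes and cytoskeleton. If less sediments in the mutant, I'll see an apparent gain on every repeat, however even the tubulin looks. I need fresh worms.

The total comes first, because it answers the question. I'll boil about 100 adults per strain in 60 µl of lysis and sample buffer containing SDS, skip clearing, and load about 25 worms' worth per lane.

Next I'll grind matched animals her way, set aside some input, and immediately spin the rest at 500 × g for five minutes. I'll resuspend each pellet to the same volume as its supernatant, boil both in sample buffer, and load equal volumes. I mustn't equalize protein mass, or the lanes will no longer represent equal portions of homogenate.

The pellet signal P and supernatant signal S should add up to about the equivalent input. If they do, I'll calculate p = P/(P + S). As long as tubulin divides alike in both strains, I expect this relationship between the mutant-to-control ratios:

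supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

A higher total with unchanged p would mean more myosin. A steady total with lower p would mean redistribution. Both could change, and I can't borrow p from another protein or mutant, so I'll measure it in independent preparations.

If p differs, I'll check that the grinding was comparable, since unbroken tissue and aggregates sink too, and then image the myosin against a membrane marker. Should smaller membranes matter, I can add successively faster spins with matched volumes and compartment markers. The qPCR can wait until I know the total has changed.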